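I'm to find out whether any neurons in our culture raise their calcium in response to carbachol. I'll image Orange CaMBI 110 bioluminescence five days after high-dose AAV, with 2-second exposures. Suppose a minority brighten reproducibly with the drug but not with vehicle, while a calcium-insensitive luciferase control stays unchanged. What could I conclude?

That is a lot of sensor per cell, and substances prone to clumping can lose activity when abundant. Some plant flavonols stop bacterial growth at moderate doses but allow it at higher ones, possibly because they aggregate. This sensor forms puncta when overexpressed, and by day 5 many of my cells may be punctate, dim and unable to report anything.

Could that change my answer? It hides responders, so it would matter for a negative result, a percentage or a mean amplitude. But I'm asked only whether any cells respond, and silent cells can't undo the brightening of their neighbours.

I'll run the experiment as written. Given that result, I would conclude that carbachol raises calcium in at least some of these neurons.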